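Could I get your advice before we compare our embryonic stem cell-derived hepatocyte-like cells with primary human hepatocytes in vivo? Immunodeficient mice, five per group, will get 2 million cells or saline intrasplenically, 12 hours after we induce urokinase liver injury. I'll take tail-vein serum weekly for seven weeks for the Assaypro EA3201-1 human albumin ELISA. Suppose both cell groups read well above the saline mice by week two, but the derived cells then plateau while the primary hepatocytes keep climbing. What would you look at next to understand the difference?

I picture a derived cell being detached, waiting in suspension, entering the spleen and lodging within minutes in a small portal vessel. Many of its neighbours die or are cleared within a day or two. If it crosses into the injured liver plate, it meets regenerative signals that an adult hepatocyte readily answers by dividing. Poor early survival would mainly lower the starting level, so a later plateau makes me wonder how the survivors respond.

Could the cells be gone, with their albumin merely lingering? That would require a half-life of weeks, whereas human albumin lasts only days in mice. A plateau through week seven means continuing production. Could the assay be flattening the curve? The saline mice account for mouse background, and higher readings from the primary group argue against a ceiling, provided the diluted sera fall within the standards.

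The ambiguity I take seriously is that serum albumin reflects cell number multiplied by output per cell, wherever those cells live. My cell might sit in the liver without dividing, remain in the spleen, or divide while losing its hepatocyte character. Those differences could easily be severalfold, enough to explain the curves. My best guess is that the derived cells persist but remain immature and expand poorly, while the primary hepatocytes repopulate.

I would next examine several liver lobes and the spleen, counting human cells with an albumin-independent marker such as human Ku80, supported by Alu qPCR. I'd compare cluster sizes and Ki67, ideally adding mice at week two, since division may have subsided by week seven. Singles and small clusters beside large primary colonies would support failed expansion. Similar human cell numbers with less albumin would indicate poorer function, which I'd pursue with human albumin, HNF4α, CYP3A4 and AFP staining. I'd also check cleaved caspase-3 for loss balancing growth, and inspect any proliferating, albumin-negative masses for teratoma.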